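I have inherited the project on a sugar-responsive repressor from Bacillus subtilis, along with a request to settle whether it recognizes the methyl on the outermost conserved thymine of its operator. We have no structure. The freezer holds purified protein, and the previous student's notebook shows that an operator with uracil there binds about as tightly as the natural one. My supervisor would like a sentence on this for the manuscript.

Equal affinities can belong to differently shaped complexes. Without the methyl, our repressor might distort the operator and regain the lost energy, so for now my sentence must say that contact is unresolved.

I will measure C:G and 5-methyl-C:G operators alongside the existing pair, in replicate, and calculate RT ln[Kd(C)/Kd(5-methyl-C)]. I will also run DNase I footprints of the thymine, uracil and methylcytosine operators, unbound and saturated. If methylation restores binding with normal cleavage, I have support for recognition. If uracil changes cleavage only with repressor present, the notebook's Kd describes another complex.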